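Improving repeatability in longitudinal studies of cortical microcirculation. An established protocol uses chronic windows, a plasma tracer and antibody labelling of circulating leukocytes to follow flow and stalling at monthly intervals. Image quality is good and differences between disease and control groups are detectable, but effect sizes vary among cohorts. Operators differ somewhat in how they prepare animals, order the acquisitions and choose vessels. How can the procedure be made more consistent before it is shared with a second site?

I would write one fixed procedure, then test it across your own operators before transferring it. Vessel selection and animal physiology are the likeliest sources of variation, but the timing of the antibody may also contribute.

1. Locate the variation first. Have everyone score the same blinded stacks, then have two operators image the same four to six mice a few days apart with tracer alone. This separates scoring differences from acquisition differences.

2. Select vessels by rule. Use fixed coordinates and depths, sample 20 to 30 capillaries per mouse for speed from a random grid, and revisit them monthly. Score around 1,000 segments or more for stalls, because they are rare.

3. Standardise preparation. Allow three to four weeks after surgery, image at the same time of day, hold temperature at 37 °C and log breathing. Fix the anaesthetic, typically 1 to 1.5% isoflurane, and the carrier gas. Awake imaging avoids anaesthetic vasodilation if both sites can habituate animals equally.

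4. Fix the order and timing. Stabilise for 15 minutes, record flow and stalls with tracer alone, then add antibody to identify the cells. Even a labelling dose of anti-Ly6G may weaken neutrophil adhesion and raise flow in amyloid mice, while controls have few stalls to release. Operators who label first could therefore get smaller effects despite equal dosing.

5. Check whether labelling changes the outcome. The evidence at low doses is mixed, so follow the same vessels before and after injection in both groups, with vehicle or isotype controls, and test the group-by-treatment interaction. Anti-Ly6G can also deplete neutrophils at higher doses, and repeated rat antibody can provoke an immune response. Use one lot at the lowest workable dose, around 0.1 mg/kg, and compare against a tracer-only group over repeated sessions. If they diverge, label only at the final session or use a reporter line.

6. Define a stall by its minimum duration and observation window, since watching longer finds more. Set exclusion criteria in advance.

7. Balance disease group and sex across operators and days. Analyse with mouse as a random effect, accounting for cohort and operator.

Send the second site a video of the procedure, the analysis code and a scored reference dataset. Agree on acceptance limits, such as an intraclass correlation above 0.8 for scoring, and run a small pilot there first.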